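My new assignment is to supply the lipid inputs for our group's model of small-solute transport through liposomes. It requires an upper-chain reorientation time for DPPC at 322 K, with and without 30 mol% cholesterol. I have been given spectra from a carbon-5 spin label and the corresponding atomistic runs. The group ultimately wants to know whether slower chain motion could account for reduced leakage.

If I import the label's slowdown, typically about twofold, I build that explanation into the model. The host may simply become more ordered on an unchanged timescale. Assuming a cone with constant diffusion would invent a speed-up instead.

I'll obtain u by normalizing the cross product of the host's sn-2 carbon-5 C–H bonds, then fit ⟨P2(u(0)·u(t))⟩ = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S² out to the plateau. I'll hand over order S and time wτ1 + (1 − w)τ2 separately. Reports elsewhere conflict, so I must check both compositions before anyone interprets leakage.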